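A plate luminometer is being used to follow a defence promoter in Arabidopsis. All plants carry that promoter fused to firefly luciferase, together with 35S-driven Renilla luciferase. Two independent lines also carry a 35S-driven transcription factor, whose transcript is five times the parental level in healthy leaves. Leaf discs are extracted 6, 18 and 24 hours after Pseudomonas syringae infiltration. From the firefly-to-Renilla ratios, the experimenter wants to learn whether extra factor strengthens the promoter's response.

Begin with what generates each reading.

1. Light output is proportional to enzyme abundance multiplied by the amount of tissue recovered. Dividing firefly by Renilla cancels recovery. If infection changes firefly abundance by a factor f and Renilla by r, the apparent induction is f/r.

2. This equals f only when r = 1. Yet 35S output may drop, stay put or grow within a day of infiltration. Halving Renilla would double the apparent induction. Evidence for declines is thin, and laboratories differ for unexplained reasons, so r must be measured in these plants.

3. The transcription factor has the same uncertainty, plus a native source. Let N be native transcript and T transgenic transcript in healthy leaves. Assuming that they simply add, overexpression is (N + T)/N. A fivefold level means T = 4N.

4. Let infection multiply N by a and T by b. Overexpression becomes (aN + bT)/(aN), or 1 + 4b/a. If a were 40, even a steady transgene would give only 1.1. If b exceeded a, the advantage would grow. Healthy leaves reveal neither multiplier.

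5. The decisive measurement must therefore come from the infiltrated leaves. Split tissue at 6, 18 and 24 hours between luminometry and expression assays. Include both lines and the parent, with an untreated baseline and mocks at every harvest.

6. Assay native and transgenic factor together. Measure protein as well as RNA, since turnover may change. Normalise these and both luciferases to references shown to be stable during infection, rather than to any 35S product.

7. At each time, calculate overexpression = infected line / infected parent. Also calculate retention = infected line / mock line. For Renilla, retention gives r.

8. Compare the independently normalised firefly responses between genotypes. Interpret them as a test of extra factor only at times when its excess is confirmed.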